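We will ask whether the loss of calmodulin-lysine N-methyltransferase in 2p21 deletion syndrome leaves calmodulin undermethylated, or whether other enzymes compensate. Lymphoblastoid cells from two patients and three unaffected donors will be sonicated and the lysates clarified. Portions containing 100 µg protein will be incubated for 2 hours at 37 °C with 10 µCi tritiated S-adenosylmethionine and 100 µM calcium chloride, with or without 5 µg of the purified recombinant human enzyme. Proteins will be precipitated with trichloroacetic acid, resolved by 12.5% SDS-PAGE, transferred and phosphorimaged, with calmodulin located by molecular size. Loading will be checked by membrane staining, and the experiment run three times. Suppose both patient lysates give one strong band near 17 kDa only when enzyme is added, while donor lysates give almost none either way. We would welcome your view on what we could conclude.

The band is assigned to calmodulin by size alone, and a lysate contains other proteins near 17 kDa. To mislead you, however, one of them would have to be the dominant substrate of an enzyme highly selective for calmodulin, match its mobility, and be available for methylation only in patients. Labelling by unrelated lysate methyltransferases would also appear without added enzyme. Calmodulin is abundant and is the established substrate, so the assignment is sound.

The assay reports sites left unmethylated in the cell. Donor calmodulin accepts almost no label because lysine 115 is already largely trimethylated, whereas strong labelling in patient lysates shows that this site remains available. With comparable loading and agreement across the three runs, you can conclude that calmodulin is undermethylated in both patients' lymphoblastoid cells and that other enzymes do not fully compensate. The absence of a patient band without added enzyme also indicates no detectable substitute activity under these conditions. The signal does not give the exact unmethylated fraction, but it answers your question.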